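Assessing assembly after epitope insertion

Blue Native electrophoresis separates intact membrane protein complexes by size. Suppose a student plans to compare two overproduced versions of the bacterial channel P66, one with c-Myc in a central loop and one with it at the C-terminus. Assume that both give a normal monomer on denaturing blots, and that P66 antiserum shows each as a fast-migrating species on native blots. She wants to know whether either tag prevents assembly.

These observations cannot decide the matter. In overproduced, c-Myc-tagged P66, one mutant gives just this antiserum pattern, yet anti-tag antibody displays its full-size complex. The anti-tag antibody has a gap of its own, as it fails to detect C-terminally tagged P66 on native blots. Detection after denaturation guarantees nothing about either case.

First establish that the proteins reach the membrane and are soluble in 1.25% digitonin. Divide each extract between two 4–16% gels, each carrying equally expressed untagged wild type and a strain without P66. Use antiserum at 1:10,000 on one blot and anti-tag at 1:500 on the other.

Assess function separately, through planar bilayer conductance and a cellular assay. Activity demonstrates working channels, though not complete assembly.

A specific full-size band with either antibody shows that some complex forms. Smaller forms alone with both, beside fully assembled wild type, point to impaired assembly or stability. An empty anti-tag lane, as expected for her C-terminal construct, is uninformative. More antibody and longer exposure are worth trying first, without assurance of success. If the lane stays empty, she should report only what each antibody detected.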